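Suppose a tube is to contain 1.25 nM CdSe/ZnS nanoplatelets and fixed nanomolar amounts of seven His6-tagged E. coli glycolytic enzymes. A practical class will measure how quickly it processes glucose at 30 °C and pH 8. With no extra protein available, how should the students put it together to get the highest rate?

Multimers carry several tags, so they cross-link particles as they arrive. Assume, without proof, that arrival order fixes their positions or their shares of the surface. Identical ingredients could then give different rates, and premixing would surrender control over this.

That argument allows an order effect, but the direction comes from measurement: pathway order exceeds premixing, which exceeds reverse order. Outcomes differ between labs, so the class needs a matched premixed control.

Start with platelets in buffer, add enzymes first to last, 10 minutes apart, and check the gain against that control.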